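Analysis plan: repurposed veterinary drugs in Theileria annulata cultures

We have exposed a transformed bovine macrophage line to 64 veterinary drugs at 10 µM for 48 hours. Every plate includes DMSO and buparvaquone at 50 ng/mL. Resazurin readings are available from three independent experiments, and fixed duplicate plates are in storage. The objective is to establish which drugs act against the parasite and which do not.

The primary endpoint will be parasite nuclei per host cell. Resazurin cannot serve this purpose, because a drug can lower parasite load about as far as buparvaquone does while the macrophages grow normally for days.

Duplicate wells for all 64 drugs will therefore be imaged, whatever their resazurin values. We will stain for DNA with DAPI, for parasite nuclei with anti-H3K18me1, and for the schizont surface. In each experiment, we will record host numbers and count parasite nuclei in at least 50 cells per condition.

Parasite reduction, defined as 1 − (treated nuclei per cell / DMSO nuclei per cell), will be plotted against host count relative to DMSO. A hit must lower nuclei per cell by more than three standard deviations of the DMSO wells. Host inhibition is not required.

Hits with normal host counts will be classed as host-sparing, and those with reduced counts will undergo toxicity testing in uninfected cells. Confirmation will use lower doses and a second infected line. Any drug without usable images will be reported as "antiparasitic activity not determined."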